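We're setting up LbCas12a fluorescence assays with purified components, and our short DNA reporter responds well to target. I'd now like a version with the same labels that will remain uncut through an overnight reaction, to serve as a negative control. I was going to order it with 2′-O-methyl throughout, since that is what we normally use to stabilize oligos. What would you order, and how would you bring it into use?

Order it with every nucleotide as locked nucleic acid (LNA). Once activated, LbCas12a cuts even wholly 2′-O-methyl or phosphorothioate reporters, so your planned control would probably creep upward. A few LNAs won't suffice overnight, because they only delay cutting or favor certain sites. Results aren't uniform across labs, so try it in your own system first. Incubate it with and without target for longer than your overnight run, alongside plain DNA. The DNA should brighten strongly, while the LNA should show no target-dependent rise and no shorter bands on a denaturing gel.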